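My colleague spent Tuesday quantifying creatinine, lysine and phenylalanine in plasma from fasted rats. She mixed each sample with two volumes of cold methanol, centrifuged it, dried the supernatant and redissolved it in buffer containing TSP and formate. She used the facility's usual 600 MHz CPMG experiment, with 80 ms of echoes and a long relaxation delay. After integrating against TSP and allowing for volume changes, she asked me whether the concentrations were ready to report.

A hasty upward correction for protein binding would overstate these concentrations. That correction belongs to unextracted plasma or protein-rich urine, where metabolites exchange rapidly on and off protein. In those samples CPMG removes part of the signal, and the remaining peak broadens in step with the loss. At these settings, one would multiply by about 1 + 0.567 times the excess width in Hz, after subtracting the protein-free width and the shimming difference shown by formate.

Her samples, however, were treated with methanol and centrifuged before they reached the magnet. This releases reversibly bound metabolites and leaves the protein in the pellet, so there is essentially nothing in the tube for them to bind. TSP is an acceptable reference for the same reason. A broad line here would call for a look at shimming, pH or overlap.

Her ordinary integration is the right approach. I told her to confirm the proton counts and dilution factors, make her usual check of extraction recovery, and report the values as concentrations measured in methanol extracts.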